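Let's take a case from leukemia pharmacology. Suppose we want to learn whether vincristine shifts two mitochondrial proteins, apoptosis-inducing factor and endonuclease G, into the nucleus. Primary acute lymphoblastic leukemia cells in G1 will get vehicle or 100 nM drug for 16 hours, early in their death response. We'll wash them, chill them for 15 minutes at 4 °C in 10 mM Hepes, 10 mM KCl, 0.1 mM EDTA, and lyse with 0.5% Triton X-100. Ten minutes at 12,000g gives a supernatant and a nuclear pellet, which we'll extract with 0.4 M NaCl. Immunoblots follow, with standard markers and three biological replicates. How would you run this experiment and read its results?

Your comparison depends on background in the nuclear extract being similar in both arms. Dying cells could trap more cytoplasm or leak nuclear protein, so that error need not cancel. At 16 hours, though, gross nuclear breakdown should be limited, and your markers will show it. Leakage would mostly hide a gain, while carryover large enough to mimic one should bring a cytosolic marker along.

Mitochondria would ordinarily pellet at 12,000g, and vincristine could alter their clustering around nuclei. However, 0.5% Triton largely dissolves their membranes, so little should remain. Released proteins could bind chromatin during lysis, but both arms release their mitochondrial pools, so vehicle measures that background. A false increase would require substantially stickier treated nuclei, which is possible but less likely this early.

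I would run it as planned, processing equal cell numbers side by side with protease inhibitors, collecting dying cells too, and rinsing the pellet before salt extraction. Blot whole lysate and both fractions for your targets, a salt-extractable nuclear marker such as HDAC1, GAPDH, and a mitochondrial marker such as COX IV. Avoid normalizing to tubulin, which vincristine affects, or to histones and lamins, which extract poorly here.

Read a reproducible nuclear increase over vehicle, with unchanged totals and no matching rise in contamination markers, as translocation of that protein, ideally confirmed by immunofluorescence. The supernatant contains both cytosol and dissolved mitochondria, so it may barely fall and cannot report mitochondrial release. No increase means no detectable salt-extractable nuclear gain at 16 hours.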